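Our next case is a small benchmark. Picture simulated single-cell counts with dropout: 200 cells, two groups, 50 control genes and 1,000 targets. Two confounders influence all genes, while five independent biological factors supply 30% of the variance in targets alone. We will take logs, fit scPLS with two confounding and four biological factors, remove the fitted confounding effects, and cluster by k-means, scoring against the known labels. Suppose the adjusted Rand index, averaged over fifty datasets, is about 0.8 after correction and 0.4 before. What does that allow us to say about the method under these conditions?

The first thing I would examine is fitting four biological factors when you simulated five. The leftover variation has to go somewhere, and if it entered the fitted confounders, you would subtract some biology along with them. If the five factors are similar in size, the omitted one carries roughly 6% of target variance. However, the confounding factors must also explain the 50 control genes, where the biological factors have no effect, and that favours the true confounders. Unless those are weak, most of the leftover variation should stay in the residual, which you retain. Some leakage is possible, but losing much of the group signal would lower the corrected score, and any such cost is already included in your 0.8.

I would also ask whether the two arms differ in anything besides correction. They use the same cells, dropout, log transformation and clustering procedure, and the labels are used only for scoring. Dropout need not affect both equally, since a linear subtraction shifts the zeros and cannot restore missing counts. That may help explain why recovery is imperfect, but it is part of the performance you set out to measure. You are scoring both arms directly against the truth, so the comparison does not depend on those errors cancelling. A gain of 0.4 averaged over fifty datasets is also far beyond what luck in k-means starts would plausibly give.

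You can therefore say that scPLS correction substantially improves recovery of the two groups under these conditions, raising the mean adjusted Rand index from about 0.4 to 0.8, despite dropout and a modestly underspecified number of biological factors. The claim applies to this simulation, in which the controls share the confounders and are free of the biological signal. Fitting five factors might shift the score somewhat, but you do not need that run to support the conclusion.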